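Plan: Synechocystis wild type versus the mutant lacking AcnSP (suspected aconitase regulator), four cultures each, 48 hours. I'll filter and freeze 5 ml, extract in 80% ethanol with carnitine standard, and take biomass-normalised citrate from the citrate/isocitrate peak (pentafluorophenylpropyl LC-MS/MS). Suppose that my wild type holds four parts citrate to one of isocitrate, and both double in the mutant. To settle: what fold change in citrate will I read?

My first concern is that the peak contains two compounds, so a rise in isocitrate could pass for a rise in citrate. I can test that with the numbers given. If citrate gives one unit of signal per part and isocitrate gives r, the wild type reads 4 + r and the mutant reads 8 + 2r. The ratio is two whatever r is, so even unequal ionisation or fragmentation cancels. It would stop cancelling if the isomers changed by different factors. With equal responses, for instance, isocitrate alone would have to rise sixfold to double the peak. That is worth remembering for an aconitase regulator, but here both are stipulated to double.

Next I ask what else differs between the strains. Carnitine will correct for volume losses, but it is chemically unlike citrate and won't faithfully track its recovery or ion suppression. Those errors still cancel if they are proportionally the same in both extracts. To erase the doubling, the mutant extract would have to halve the response per molecule, which seems unlikely for closely related cells processed identically at similar biomass, provided the peak is in the linear range.

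So I expect to read a twofold increase, which is also the true citrate fold change in this case. The absolute amount labelled as citrate would be about 25% too high in both strains if the isomers respond equally, so I would label the measurement citrate plus isocitrate, but the ratio is unaffected.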